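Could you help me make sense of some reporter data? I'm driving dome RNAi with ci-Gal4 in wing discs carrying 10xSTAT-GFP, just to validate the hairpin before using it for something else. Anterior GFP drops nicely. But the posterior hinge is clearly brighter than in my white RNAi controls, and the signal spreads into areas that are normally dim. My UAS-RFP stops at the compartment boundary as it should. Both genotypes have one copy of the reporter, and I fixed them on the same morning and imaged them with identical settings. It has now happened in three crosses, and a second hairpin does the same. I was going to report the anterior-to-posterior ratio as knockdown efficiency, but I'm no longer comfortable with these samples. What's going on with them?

Your hairpin works, and the posterior increase is probably real. Two hairpins, three crosses and a clean RFP boundary make an artefact unlikely. I'd consider these causes, in order:

1. You have removed feedback on the ligand. JAK/STAT normally restricts upd expression, helping its broad early domain resolve into five hinge spots. Without Dome, anterior cells keep making extra Upd that they cannot respond to, but their posterior neighbours can. Look for stronger, unresolved anterior upd by in situ hybridisation.

2. You have removed a ligand sink. Dome binds and internalises Upd, so depleting it could leave more to reach posterior cells.

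3. The anterior is stressed. Losing JAK/STAT can cause cell death, and JNK induces the upd genes. Look for anterior Dcp-1, Mmp1 and upd3 expression. If they rise, coexpress bskDN to see whether the posterior returns to normal, using a neutral UAS transgene to control for Gal4 dilution.

4. The discs differ in developmental age. The reporter is broader in younger discs, and fixing on the same morning doesn't match stages. Use four-hour egg collections and compare pupariation times.

Start with your existing images by plotting posterior hinge GFP against distance from the RFP boundary, using sum projections and matching folds. An excess that fades with distance supports a signal from the anterior, while a uniform rise points towards staging or a systemic response.

The most informative next cross is ci-Gal4 with Stat92E or hop RNAi, alongside dome RNAi. I'd expect Stat92E RNAi to brighten the posterior too, favouring ligand induction. If anterior GFP falls equally but only dome does so, favour the sink. Should that be ambiguous, use Gal80ts for a 24 to 48 hour knockdown, which limits accumulated damage.

You're right to drop the ratio, because the brighter posterior exaggerates the knockdown. Compare background-subtracted anterior hinge GFP with the same region in white RNAi discs, and report the posterior separately. Call it reduction in reporter activity, since it doesn't measure dome levels. You can go ahead with the hairpin, but use separate control animals, as the extra signalling can even change neighbouring fates, reducing mirror and inducing ectopic Nubbin-positive wing tissue. If you need local inhibition, use dominant-negative Dome, which lacks the intracellular domain and traps Upd, although its block may be milder.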